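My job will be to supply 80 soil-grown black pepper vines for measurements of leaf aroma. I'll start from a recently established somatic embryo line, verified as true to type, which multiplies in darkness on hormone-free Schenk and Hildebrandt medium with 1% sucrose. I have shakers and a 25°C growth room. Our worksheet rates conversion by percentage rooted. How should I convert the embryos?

Genetic drift in culture comes to mind first, but the line is young and verified. The worksheet is less reassuring, since it declares success with a demanding transition still ahead. Everything that stalls afterwards gets counted as a win. Malaria workers face this in hot conditions, when many mosquitoes carry gut cysts but never get parasites into their salivary glands.

My rooted plantlets could be those cysts. Simply raising sucrose to 3% would look fine on paper and could leave me short of vines.

What I need to know about pepper is that the conversion sugar largely fixes root quality, although the reason is unsettled. Sucrose means weak taproots and roughly half lost, even after charcoal rooting. Glucose means thick taproots and very few deaths. So I'll multiply as usual, then convert in hormone-free liquid with 30 g/L glucose as the only sugar, renewing at day 15. I'll pot directly around day 30 and count my successes after 15 days under bags.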